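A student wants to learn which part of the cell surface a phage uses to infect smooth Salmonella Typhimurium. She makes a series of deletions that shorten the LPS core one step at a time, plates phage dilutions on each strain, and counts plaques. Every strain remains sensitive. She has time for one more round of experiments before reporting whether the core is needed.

She should add ΔwaaB, which removes a core side branch while retaining O-antigen, and measure adsorption throughout her panel.

**Why can't her original series settle the matter?**

Every shortened core also lacks O-antigen. Proteins hidden in wild type may then serve as receptors, so the whole series can stay sensitive despite a strict sugar requirement in smooth cells. How commonly this occurs is unknown, which is why she must test it.

**How should she use the new mutant?**

She first checks that its silver-stained ladder matches wild type, then divides its plaque titre by the wild-type titre. A loss of infection that is repaired by supplying waaB shows dependence on the branch galactose. Unchanged infection says nothing about main-chain sugars.

**What does adsorption add when a strain already gives plaques?**

It reveals attachment defects that plaque counts miss. She incubates 0.01 phage per cell for 20 minutes and computes 1 − (supernatant titre / cell-free control titre). If a sensitive truncation binds less than rough, complete-core ΔwaaL, the core probably aids attachment even there.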